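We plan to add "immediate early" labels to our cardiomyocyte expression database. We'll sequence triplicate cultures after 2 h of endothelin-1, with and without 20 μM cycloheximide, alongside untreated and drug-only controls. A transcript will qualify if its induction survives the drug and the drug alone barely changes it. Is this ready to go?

You're inferring a whole response from its endpoint, and continued accumulation can conceal an initial block. In yeast, silenced chromatin strongly resists an introduced polymerase at first, but prolonged exposure lets transcripts through and makes the barrier look weak.

Your barrier is cycloheximide. RNA can catch up despite it, probably through stress signalling and lost feedback, so your database would overstate the immediate early class.

Add earlier harvests first. Transcripts passing both your tests can still be inhibited by 20–80% at 1 h, making them probably second phase. Collect all four conditions at 1 h, and at 30 minutes for the fastest risers. Award the label only when inhibition stays below 20% from first induction. Until then, enter "cycloheximide-resistant at 2 h, class unresolved."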